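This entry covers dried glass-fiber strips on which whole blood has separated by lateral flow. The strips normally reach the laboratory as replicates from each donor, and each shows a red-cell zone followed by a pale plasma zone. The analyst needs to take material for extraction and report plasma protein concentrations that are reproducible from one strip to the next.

1. Reject the 5 mm of plasma adjoining the red cells, because its protein yield per area can be almost double the remainder's.
2. Extract everything between 5 and 20 mm from that boundary. Yield keeps falling slowly, so placement must be consistent.
3. When all proteins shift together, remove the offset by multiplying responses by (replicate mean total protein / this strip's total protein). Save uncorrected values, since scaling can hide donor differences.
4. Verify the window on each new device using serial 5 mm slices, because it has not been widely tested.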